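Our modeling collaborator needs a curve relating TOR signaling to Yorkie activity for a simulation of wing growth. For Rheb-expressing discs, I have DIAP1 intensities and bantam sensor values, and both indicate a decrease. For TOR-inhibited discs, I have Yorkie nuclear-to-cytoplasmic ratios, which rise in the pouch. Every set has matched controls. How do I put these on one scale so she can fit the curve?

Rescaling these would probably build a false inverse relationship into the model. Rheb can suppress DIAP1 and bantam while Yorkie's activity stays apparently intact, and TOR inhibition can increase nuclear Yorkie while reducing its output.

Collect fj-lacZ, ex-lacZ and minimal Yorkie-responsive diap1 reporter intensities across all conditions. Confirm their sensitivity with Yorkie knockdown, divide each by its matched control, and fit those values. Where they conflict with your images, test enhancer binding by chromatin immunoprecipitation. Give DIAP1 and bantam separate model terms. Existing evidence is largely qualitative, so let your measurements determine the curve's shape.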